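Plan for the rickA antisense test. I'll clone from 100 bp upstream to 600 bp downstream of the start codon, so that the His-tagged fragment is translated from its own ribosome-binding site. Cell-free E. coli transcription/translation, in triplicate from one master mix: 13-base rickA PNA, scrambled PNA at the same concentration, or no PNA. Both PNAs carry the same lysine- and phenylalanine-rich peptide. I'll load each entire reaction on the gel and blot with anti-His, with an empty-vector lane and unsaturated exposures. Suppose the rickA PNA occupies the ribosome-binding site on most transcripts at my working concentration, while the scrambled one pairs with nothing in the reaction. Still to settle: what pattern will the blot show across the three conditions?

Expect a strong His-tagged band with no PNA, a similar band with scrambled PNA, and a much weaker or absent band with rickA PNA. The fragment is about 200 residues, so it should run at roughly 22–25 kDa including the tag, and be missing from the empty-vector lane.

PNA bound over the ribosome-binding site prevents the 30S subunit from initiating. With most transcripts occupied, most synthesis is lost, and the remaining free transcripts may give a faint band. The scrambled PNA pairs with nothing, so translation proceeds.

Could the rickA PNA simply be inhibiting the extract, perhaps through its cationic peptide? The scrambled PNA brings the same peptide and backbone at the same concentration, so any such effect would also dim that lane relative to no PNA. It would not explain a difference between the two PNAs. One master mix, whole-reaction loading and unsaturated exposures make the intensities comparable, so the drop from scrambled to rickA PNA can be read as sequence-specific inhibition of translation.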